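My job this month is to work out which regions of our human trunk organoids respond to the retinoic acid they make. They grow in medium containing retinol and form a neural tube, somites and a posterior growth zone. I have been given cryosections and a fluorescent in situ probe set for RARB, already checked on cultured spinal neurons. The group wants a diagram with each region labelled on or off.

The routine approach would be to stain for RARB and label dark regions off, but that assumes every region uses this gene to respond. The neuron check only tells me that the probes hybridise. The late chick tailbud makes retinoic acid (RA) and responds to it with little RARβ staining, and it takes Crabp2 to show the activity. That gene carries DR1/DR2 response elements in place of DR5, although whether this explains the difference is unsettled.

So I need several targets and a test within each region. I'll add CRABP2 probes, checking that they exclude CRABP1. I'll split one batch among vehicle, RAR and RXR antagonists, and a synthesis inhibitor, piloting the doses because chick conditions may not transfer. Everything gets stained together and imaged at identical settings.

For each region, I'll accept a gene only if its signal there declines under blockade. A rise with added RA would be reassuring but insufficient, since an inducible gene may owe its baseline expression to something else. CRABP2 could fail as well. Regions with no validated marker will be labelled undetermined.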